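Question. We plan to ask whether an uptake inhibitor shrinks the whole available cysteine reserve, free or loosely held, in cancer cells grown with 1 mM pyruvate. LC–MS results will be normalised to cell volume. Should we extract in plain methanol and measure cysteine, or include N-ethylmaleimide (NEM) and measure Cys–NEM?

Model answer. The inhibitor may slow growth, but normalising to volume allows for that. More interesting is that a trapping reagent can collect from several pools, overstating any one of them. Burning a polyamine off nanotubes overstates the coating, probably because tube carbon is lost as well.

Here NEM draws cysteine out of its reversible pyruvate adduct, which can hide a fall in the free form. That misleads only when the free form is the target. This question asks for the whole reserve, so the released cysteine belongs in the answer.

Choose NEM, which also protects the thiol from oxidation. Wash twice with ice-cold saline, extract in 80% methanol containing 0.5 mM NEM and 2 mM ammonium formate at pH 7, and report Cys–NEM as total available cysteine.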